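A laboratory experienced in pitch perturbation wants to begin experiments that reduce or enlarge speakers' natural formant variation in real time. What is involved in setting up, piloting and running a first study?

Your audio hardware and experience should mostly carry over. The new work is reliable formant tracking, a shift that depends on where each production lands, and calibrating what speakers actually hear. Reduction can fall far short of its setting even when enlargement is accurate, because tracking and filtering errors can rival natural deviations. I'd use Audapter with MATLAB, a supported low-latency interface, a headset microphone and insert earphones, and allow two or three months for setup and piloting.

Measure each speaker's median F1 and F2 for each vowel, then build a perturbation field around it, working in mels: heard = median + gain × (produced − median). Start at gain 1.5 for enlargement and 0 for reduction, which may only halve the deviation. Load the right center for each word, and cap the shift so tracking errors can't produce wild vowels.

Bench test with recorded speech, measuring input and output independently in Praat to confirm that the center stays put. Divide mean heard distance from the median by mean produced distance, expecting about 1 at gain 1. The shortfall may differ between setups, so raise the reduction gain only if this ratio falls clearly below your goal, say 0.5. Measure total microphone-to-ear delay, aiming for about 20 ms or less. Present speech near 75 to 80 dB SPL, with masking noise around 60.

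Next, pilot four to six people on three words such as "bead," "bed" and "bad." Tune LPC order individually, starting near 17 for men and 15 for women, and train vowel durations of roughly 300 ms. High or breathy voices track worst, so set exclusion criteria now, including a reduction ratio of 1 or more. Recheck medians after warm-up, because a stale center turns your manipulation into a constant shift.

For the study, I'd plan on about 24 people, each completing reduced, enlarged and unaltered sessions on separate days in counterbalanced order. Use around 120 baseline, 240 exposure and 60 washout trials, all through the same processing. The unaltered session matters because variability drifts with repetition alone. If repeat visits are impractical, use separate groups with more participants.

Make the primary outcome distance from each block's vowel median in the first 50 ms, before feedback can act. Measure it again at mid-vowel to assess online correction, allowing for regression to the mean. Save both audio channels and the online tracks, report everyone's ratio, and ask afterward what participants noticed.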